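Why might a process continue after its machinery is disabled? Certain membrane pumps close around ATP and open once they have split it. A mutation that prevents splitting ought to hold them shut, but they can open just as soon by retracing the closing step.

Odour learning in nematodes can similarly survive the silencing of one neuron type, yet nearly disappear when additional neurons are silenced with it. The extra cells probably stand in for the first.

The mechanisms differ, but neither opening nor learning tells the observer how it was achieved.

**Exercise**

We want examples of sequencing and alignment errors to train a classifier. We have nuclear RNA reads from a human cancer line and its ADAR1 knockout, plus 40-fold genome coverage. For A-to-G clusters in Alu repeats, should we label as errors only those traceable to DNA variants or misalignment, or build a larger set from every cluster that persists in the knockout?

**Solution**

The larger set presumes that nothing genuine survives a single block. That fails whenever another mechanism yields the same observation. Deleting ADAR1 resembles stopping ATP splitting or silencing the one neuron, while ADAR2 offers the other way through. Its edits would enter training as errors, teaching the classifier to reject real sites. The analogies cannot say how many, but ADAR2 is known to be capable of maintaining almost half of clustered Alu editing, largely in introns, which abound in nuclear RNA.

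Choose the smaller set, and leave other persistent calls unresolved, because cells without ADAR1 are not necessarily cells without editing. Laboratories report differing residuals, so check yours with an ADAR1/ADAR2 double knockout before enlarging the set. Recount each well-covered cluster as G/(A+G). Label it false if essentially unchanged in the double, and real if reduced by at least 85%. Keep intermediate cases out of training.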